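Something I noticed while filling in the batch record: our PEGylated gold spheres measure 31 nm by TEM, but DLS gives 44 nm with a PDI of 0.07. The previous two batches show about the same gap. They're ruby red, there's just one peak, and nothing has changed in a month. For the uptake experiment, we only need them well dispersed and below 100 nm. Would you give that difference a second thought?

No, that gap is what you'd expect for PEGylated gold. TEM shows the dense gold core, while the PEG is nearly invisible without staining. DLS measures the whole particle moving through liquid, including its hydrated coating, and also weights larger particles more heavily. Your 13 nm difference amounts to about 6.5 nm per side, which is reasonable for PEG of a few kilodaltons.

A PDI of 0.07, a single peak and a steady ruby color all indicate a well-dispersed sample, and the agreement across batches suggests a reproducible coating. At 44 nm, you're comfortably within your size limit.

For the batch record, you could write: "Core diameter 31 nm by TEM; hydrodynamic diameter 44 nm by DLS, PDI 0.07. Difference consistent with the hydrated PEG layer and previous batches." Then go ahead with the uptake experiment. If you convert gold mass to particle number for dosing or uptake, use the 31 nm core diameter, since using 44 nm would undercount the particles nearly threefold.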